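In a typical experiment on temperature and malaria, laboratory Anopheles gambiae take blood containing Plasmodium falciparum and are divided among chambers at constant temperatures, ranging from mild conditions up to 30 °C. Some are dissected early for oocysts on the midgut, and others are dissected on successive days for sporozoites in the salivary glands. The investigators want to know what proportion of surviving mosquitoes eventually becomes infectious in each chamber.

1. Why is oocyst prevalence insufficient?

Established infections can still fail. Nearly all reach the glands in mild conditions, but success tumbles above 28 °C, leaving roughly 15% at 30 °C.

2. What should you estimate?

Estimate conversion as its own probability for every chamber, dividing final gland prevalence by oocyst prevalence. Replicate the hottest chamber, where existing evidence is sparse.

3. How do you distinguish failure from slowness?

Keep dissecting until the curve flattens. Slow development postpones the plateau, whereas failed conversion leaves it below oocyst prevalence.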